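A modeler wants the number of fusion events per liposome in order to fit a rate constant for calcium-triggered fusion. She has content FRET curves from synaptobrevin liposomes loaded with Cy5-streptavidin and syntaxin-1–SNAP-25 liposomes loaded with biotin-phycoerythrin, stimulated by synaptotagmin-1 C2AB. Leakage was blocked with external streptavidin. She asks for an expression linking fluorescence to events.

Cy5-streptavidin was only ever in the synaptobrevin liposomes. Suppose nᵢⱼ products each combine i synaptobrevin and j partner liposomes, with brightness s(Cy5-streptavidin loads, phycoerythrin loads). Then S = Σnᵢⱼs(i,j), whereas exchanging probes gives S′ = Σnᵢⱼs(j,i). Because s(1,2) exceeds s(2,1), identical fusion could yield different amplitudes. This mechanism is unproven, but C2AB signals can depend strongly on labeling.

Therefore measure S and S′ side by side with matched liposomes. If they differ beyond preparation variability, neither they nor their mean counts events. If they agree, calibrate before fitting.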